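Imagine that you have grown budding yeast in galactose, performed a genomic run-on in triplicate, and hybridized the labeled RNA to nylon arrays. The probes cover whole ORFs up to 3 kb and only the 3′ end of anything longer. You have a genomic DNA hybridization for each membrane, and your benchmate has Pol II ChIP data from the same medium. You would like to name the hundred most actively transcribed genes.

Those spots light up because polymerases extend their transcripts with labeled nucleotides. The label lands disproportionately toward 3′ ends, possibly because polymerases travel downstream during the reaction. Divide by genomic DNA, and signal still falls with ORF length. ChIP, which has no run-on step, falls only slightly.

You will be tempted to fix the jump at 3 kb and call the remaining slope biology. Do that, and short genes will crowd your top hundred. Treat the excess slope as an artifact too.

So take log2 of your normalized, averaged run-on values and of coding-region ChIP, and z-score both over shared genes. Separately for each probe design, fit each assay against length by lowess, starting at a 20% span. Run-on curve minus ChIP curve is your bias. Subtract it from each gene's run-on z-score, multiply by the original run-on log2 standard deviation, add back the mean, back-transform, and rank.

This rests on one yeast platform and assumes ChIP's trend is real, so inspect your own curves. If they already agree, leave the data alone.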